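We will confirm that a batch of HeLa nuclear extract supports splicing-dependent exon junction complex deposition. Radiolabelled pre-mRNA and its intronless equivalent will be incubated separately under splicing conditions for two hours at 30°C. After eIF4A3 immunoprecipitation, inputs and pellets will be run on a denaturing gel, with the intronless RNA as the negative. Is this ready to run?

Incomplete splicing needn't worry you, since the gel separates product from precursor.

The negative is defined by what it lacks, and such controls can conceal signal if they bind anyway and are taken as absolute zero. In cells, intronless mRNAs can crosslink to eIF4A3 and Casc3, understating enrichment measured against them. Labs' findings differ, so cellular references need checking individually.

Here, though, you are splicing in vitro. The same RNA enters the same extract with or without an intron to remove, which is the established control for splicing-dependent deposition. Run it as written.

1. Incubate equimolar substrates, and save inputs.
2. Immunoprecipitate and wash both reactions identically.
3. Divide each mRNA's pellet signal by its input, and look for preferential recovery of the spliced product.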